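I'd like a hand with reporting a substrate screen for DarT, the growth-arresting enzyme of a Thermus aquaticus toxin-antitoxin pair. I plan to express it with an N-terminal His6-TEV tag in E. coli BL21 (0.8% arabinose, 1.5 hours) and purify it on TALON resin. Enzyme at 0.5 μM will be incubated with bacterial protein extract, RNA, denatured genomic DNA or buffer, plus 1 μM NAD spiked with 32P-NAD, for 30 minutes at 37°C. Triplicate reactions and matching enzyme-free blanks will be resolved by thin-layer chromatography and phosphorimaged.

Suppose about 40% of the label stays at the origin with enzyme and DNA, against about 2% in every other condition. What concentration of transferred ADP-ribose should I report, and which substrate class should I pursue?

Let's put the amounts side by side. We have 1 μM NAD, and the tracer follows the unlabelled pool, so each 1% of lane signal represents 10 nM. Subtracting the 2% blank from 40% leaves 38%, or 0.38 μM. Up to 0.6 μM NAD remains, and the plate will show whether any has instead become free ADP-ribose.

Against 0.5 μM enzyme, that is about 0.76 transfers per enzyme molecule. We therefore haven't demonstrated repeated turnover, and with over a third of the NAD consumed, we can't assume the reaction stayed linear for 30 minutes. Acceptor sites might also have run out. These limits would matter for a rate, but they don't alter the amount accumulated.

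Could the origin signal be enzyme labelling itself? There is enough enzyme to carry it, but enzyme in buffer gives only background, as does enzyme with RNA. DNA alone doesn't trap the label either. We would need nearly stoichiometric self-modification triggered specifically by DNA, which is less likely than transfer to the DNA itself.

Could we be missing a protein substrate because the extract dilutes or consumes the tracer? Extract can carry micromolar NAD unless desalted, but hiding a comparable signal would take a dilution of roughly twentyfold or more, while extensive breakdown would show on the plate. That makes the protein result a negative under these conditions, without weakening the DNA positive.

We should report about 0.38 μM ADP-ribose transferred in 30 minutes, as a background-corrected endpoint, with no transfer detected to RNA or protein extract. We should pursue DNA, particularly single-stranded DNA, since the active material was denatured. Comparing defined single-stranded and duplex oligonucleotides on a denaturing gel would establish the strand preference and confirm that the label is attached to DNA.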